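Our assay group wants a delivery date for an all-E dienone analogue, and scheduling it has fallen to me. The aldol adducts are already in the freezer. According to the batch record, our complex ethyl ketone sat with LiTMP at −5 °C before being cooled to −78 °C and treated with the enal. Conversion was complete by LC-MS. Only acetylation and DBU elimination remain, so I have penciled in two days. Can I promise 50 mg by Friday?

I cannot promise yet. That enolate passed −30 °C, so these adducts may give substantial Z however long I leave them with DBU. I will budget for a 25% loss and an isomer separation, although with an enal that figure is only an extrapolation. Today I will start an aliquot through both steps, then compare its crude β-vinyl integrals, looking for E downfield around δ 7.0. If too little E results, I must schedule a new aldol with the enolate kept at or below −50 °C, which is my best way to secure the geometry.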